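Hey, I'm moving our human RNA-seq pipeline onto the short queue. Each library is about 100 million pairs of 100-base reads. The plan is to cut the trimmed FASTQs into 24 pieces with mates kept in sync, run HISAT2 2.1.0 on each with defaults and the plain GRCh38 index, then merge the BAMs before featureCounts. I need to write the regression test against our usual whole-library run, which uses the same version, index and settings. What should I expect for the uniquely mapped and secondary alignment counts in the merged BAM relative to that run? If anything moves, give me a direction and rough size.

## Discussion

Is each pair aligned independently? If so, splitting should change almost nothing. Mates stay in sync, and merging preserves records. Tie breaking could change a primary location, but should barely affect these totals.

Do earlier reads change how later ones align? In HISAT2 they do. By default, it remembers splice sites found during the run and reuses them. Your plain index supplies no annotated junctions, so that memory matters. The whole library learns from 100 million pairs. Each piece starts afresh and sees only about four million.

Which way does that push the counts? I picture a read extending a few bases past an exon edge. With no junction available, it is often soft clipped and reported once. With several remembered junctions, that short overhang can fit more than one equally well. A remembered junction can also let a parent gene tie with a processed pseudogene. Extra junctions do rescue some reads and resolve some ties. But each piece should learn the heavily used junctions quickly. What the full run adds is mostly rare or spurious ones, which I expect to add more ambiguity than they remove.

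So I expect slightly more uniquely mapped reads and fewer secondary alignments in the merged BAM. My rough guess is a unique rate higher by a few tenths of a percentage point, up to a point or two. Secondary records could fall by several percent to a few tens of percent. I am confident that the runs will differ, moderately sure of the direction, and least sure of the size.

For the regression test, run both routes with the no-temp-splicesite option and expect essentially identical counts. That checks the splitting and merging. If production keeps the defaults, set its tolerances from one real library run both ways.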